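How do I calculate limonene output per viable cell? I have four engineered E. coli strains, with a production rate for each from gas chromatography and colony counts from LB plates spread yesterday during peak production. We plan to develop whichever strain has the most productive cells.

Most people would divide the rate by today's CFU/mL, but that flatters any strain whose survivors recover slowly. Product-stressed cells can keep forming colonies for about five days, with different delays among similar strains, so your denominators may be unequally low.

Keep the plates at room temperature, guard against drying, and mark additions daily for at least five days. That duration is only loosely established, so continue until every strain shows two successive days without additions. Then divide each production rate by the final CFU/mL and choose your strain.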